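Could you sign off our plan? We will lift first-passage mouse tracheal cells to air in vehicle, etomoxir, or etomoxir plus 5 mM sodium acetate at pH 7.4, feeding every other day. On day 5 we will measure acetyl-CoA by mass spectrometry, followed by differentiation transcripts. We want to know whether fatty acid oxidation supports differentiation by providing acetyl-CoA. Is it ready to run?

You verify that the replacement arrives, but nothing tells you what it does to otherwise untreated cells. A pathway's product can act as a regulator as well as a raw material, so supplying plenty may disturb the process you hope to restore. With acetate, you could see acetyl-CoA rise while the transcripts stay low. That would look like a convincing refutation even if your idea were correct.

Acetate and citrate can each block airway differentiation at 5 mM despite neutral pH. Feedback is plausible but unproven: acetyl-CoA gives rise to malonyl-CoA, which inhibits the same enzyme as etomoxir. The evidence is narrow, so make two additions before starting.

First, include acetate alone in at least three independent cultures, with matched sodium and a day 0 sample. Read the transcripts first. If acetate suppresses them, seek a dose that doesn't, and only then book the spectrometer.

Second, restrict cytosolic acetyl-CoA without etomoxir, inhibiting SLC25A1 and ATP citrate lyase in separate wells from airlift. Count ciliated cells around day 10. Such blockade can reduce their number, but labs disagree. Should yours look normal, check histone acetylation for depletion, and try knockdown or BMS-303141 before dropping the hypothesis.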